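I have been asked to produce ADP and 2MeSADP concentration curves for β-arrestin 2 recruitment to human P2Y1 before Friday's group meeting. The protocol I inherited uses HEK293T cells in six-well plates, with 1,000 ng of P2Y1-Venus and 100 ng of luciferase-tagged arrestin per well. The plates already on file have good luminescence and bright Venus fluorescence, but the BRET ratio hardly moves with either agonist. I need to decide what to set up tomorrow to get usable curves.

Flat curves can arise when arrestin is already on the receptor before agonist arrives. P2Y1 is constitutively active, so more receptor means more spontaneously active copies. The usual receptor excess can capture the limited arrestin pool, raising basal BRET and leaving ADP almost nothing to recruit. Fresh agonist would not fix that. My priority is to try much less receptor.

First, I will hold arrestin plasmid at 100 ng and transfect 1, 3, 10, 30, 100, 300 and 1,000 ng of receptor plasmid, equalizing total DNA with empty vector. These are screening amounts, not established optima. I must go well below 1:1, because a few twofold dilutions could all sit on the plateau. I also need cells with donor alone.

Next, I will give separate wells at every level vehicle, 10 µM agonist or 10 µM of the inverse agonist MRS2500, and read after 15 minutes.

I will calculate BRET as acceptor emission divided by donor emission. Net basal BRET is the vehicle ratio minus the donor-only ratio, and ΔBRET is the ligand ratio minus the vehicle ratio.

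Then I will read the three measurements together. A high baseline that falls with MRS2500 but barely rises with agonist means too much receptor. My curves should use the level with the largest reproducible positive ΔBRET, probably near the low end. High expression is the choice for inverse agonist curves.

Finally, I will check that donor luminescence stays constant and that the baseline drops as receptor is reduced. Plotted against the acceptor-to-donor expression ratio, specific association should saturate, whereas free Venus should give a weak straight line. I will repeat the baseline with 0.2 U/mL apyrase to test for released agonist. Basal P2Y1 recruitment generally survives this, so apyrase cannot replace the dilution, nor can it fully exclude locally released nucleotides.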